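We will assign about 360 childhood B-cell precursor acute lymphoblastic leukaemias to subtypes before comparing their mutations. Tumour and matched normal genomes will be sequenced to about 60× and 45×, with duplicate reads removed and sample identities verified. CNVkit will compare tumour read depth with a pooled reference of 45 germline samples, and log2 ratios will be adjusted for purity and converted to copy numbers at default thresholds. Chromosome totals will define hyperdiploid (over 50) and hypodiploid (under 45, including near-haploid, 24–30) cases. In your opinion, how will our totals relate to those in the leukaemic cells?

Consider what happens to a chromosome on its way to being counted. In the living blast, it shares a nucleus with a definite number of others. At lysis, it joins the DNA of millions of cells, and a fixed mass of that mixture is fragmented and sequenced. Its abundance relative to other chromosomes survives, but the number per cell is lost. CNVkit then centres the log2 ratios so that the typical autosome sits at zero, which is read as two copies.

That assumption holds for most near-diploid cases and for hyperdiploid cases in which most autosomes remain disomic. It fails in a near-haploid blast. With 27 chromosomes, most are present once and four are present twice. The single copies become the baseline and are called two, while the retained pairs sit at a log2 ratio near +1 and are called about four. The total comes out near 54. This twofold error cannot be repaired by depth, the pooled reference or purity adjustment. The apparent gains even involve chromosomes typical of hyperdiploidy, such as 21, 14 and X.

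The cell may also have doubled its hypodiploid genome before sampling. A count of 54 would then be literally correct, but the leukaemia would still belong biologically to the hypodiploid subtype.

I expect most totals to be about right, but near-haploid cases will be roughly doubled and filed as hyperdiploid. Low-hypodiploid cases with mostly monosomic autosomes will also be inflated, while the highest hyperdiploid cases may be undercounted if trisomy becomes the baseline. The near-haploid error probably affects only a handful of your 360, but it could empty that group. Fit purity and ploidy using allele fractions at germline heterozygous SNPs, for example with PURPLE or ASCAT. Widespread loss of heterozygosity will expose hypodiploid origin, and karyotype, FISH or DNA index can establish whether doubling occurred.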